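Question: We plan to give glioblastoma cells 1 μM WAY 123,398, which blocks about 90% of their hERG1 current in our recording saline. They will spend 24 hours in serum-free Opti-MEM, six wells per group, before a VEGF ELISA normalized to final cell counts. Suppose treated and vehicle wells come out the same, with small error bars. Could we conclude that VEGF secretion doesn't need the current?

Best answer: Most people would ask whether a change in cell number could hide an effect, but your normalization covers that. I'd look at the fact that the dose is calibrated in one liquid and used in another. A concentration only records what you added. How much stays active depends on the surroundings, and an inhibitor that isn't inhibiting gives the same flat result as a target that doesn't matter.

Your 90% belongs to saline, while your conclusion rests on what happens in Opti-MEM. This drug loses much of its effect at 1 μM within 15 minutes in that medium at 37°C, even without serum. Binding or breakdown might be responsible, but neither is established. You could end up dismissing a current that was flowing all day.

So that null would be inconclusive until you measured block with drug incubated in the assay medium. Prepare a series from 1 to about 40 μM three ways: in fresh saline, in Opti-MEM warmed for 15 minutes, and in Opti-MEM kept with cells for 24 hours. Apply each to voltage-clamped cells expressing hERG1, with drug-free medium as a control, and measure the tail at −120 mV after 10 seconds at 0 mV. Then run the secretion assay up to a dose that still blocks strongly at 24 hours. Only if VEGF is unchanged there do you have evidence against a role for the current.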